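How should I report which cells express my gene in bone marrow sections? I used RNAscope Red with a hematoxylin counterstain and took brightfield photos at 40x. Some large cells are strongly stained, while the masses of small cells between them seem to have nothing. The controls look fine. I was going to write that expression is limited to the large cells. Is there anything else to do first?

Yes, image those same slides through a TRITC/Cy3 filter. The red product fluoresces, so you need no new stain. In brightfield, densely packed blue nuclei can mask dots in small cells while big, strong expressers stay visible, so you are probably missing positives. Outline cells in brightfield, count their dots in fluorescence, and set your threshold from the negative probe at identical settings. Only call a cell undetected if it fails there too and your positive control worked. The size of the undercount is not well established, so compare both scores on your own sections.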